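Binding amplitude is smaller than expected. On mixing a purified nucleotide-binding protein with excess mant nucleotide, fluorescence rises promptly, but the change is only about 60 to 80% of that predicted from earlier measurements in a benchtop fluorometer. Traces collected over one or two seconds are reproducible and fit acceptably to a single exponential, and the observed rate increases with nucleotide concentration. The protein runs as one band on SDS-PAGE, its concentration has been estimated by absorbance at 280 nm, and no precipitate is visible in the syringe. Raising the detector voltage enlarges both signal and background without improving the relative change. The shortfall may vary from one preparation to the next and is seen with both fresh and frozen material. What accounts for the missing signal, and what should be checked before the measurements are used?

Most likely, 20 to 40% of the protein cannot bind promptly because it still carries nucleotide from purification or is inactive. Either would vary between preparations and escape detection on a gel. Bound nucleotide is the first suspect, since it inflates the absorbance at 280 nm and may exchange too slowly to appear in two seconds, while still contributing to a benchtop reading.

The quickest test is to record for 10 to 30 minutes, shuttering between readings and running a mant-only bleaching control. A slow rise that recovers the signal, at a rate largely independent of mant concentration, suggests exchange. An A260/A280 ratio well above 0.6 supports this, and HPLC of the supernatant from denatured protein confirms it. Remove the nucleotide with apyrase, alkaline phosphatase or EDTA, as the protein tolerates, followed by gel filtration.

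If the protein is nucleotide-free, titrate it with mant nucleotide at a protein concentration well above the Kd. The breakpoint gives the concentration of active sites. If this is low, remove soluble aggregates by gel filtration or use the measured value in the analysis. If it is normal but the slow rise persists, some protein may be converting slowly from a non-binding state, as nucleotide-free KRas appears to do. A titration counts that pool as active because it eventually binds, so estimate it by adding a conversion step to the fit of the long trace.

Signal can also be lost in the dead time. At 200 per second, a 2 ms dead time hides a third of the amplitude, and the loss grows with the observed rate. Extrapolate to the true mixing time, or slow the reaction by cooling or using less nucleotide.

Finally, the prediction may not transfer between instruments, because filters and bandwidths weight free and bound mant differently. Compare the same free nucleotide and equilibrated complex in both, subtracting buffer blanks. Detector voltage only scales everything, whereas exciting a nearby tryptophan at 280 to 295 nm often improves contrast.

The rates are probably usable, since pseudo-first-order rates do not depend on the active fraction. Confirm that they agree between preparations and are unchanged by halving the protein. Amplitudes and stoichiometries should wait for the long trace and the active-site titration.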